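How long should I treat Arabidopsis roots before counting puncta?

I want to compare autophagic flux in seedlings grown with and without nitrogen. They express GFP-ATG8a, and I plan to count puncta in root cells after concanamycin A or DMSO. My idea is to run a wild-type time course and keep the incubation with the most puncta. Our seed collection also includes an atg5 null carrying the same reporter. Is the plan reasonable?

Add the atg5 seedlings to that time course. Wild type shows when puncta accumulate, but it cannot reveal whether the entire response requires autophagy.

The warning comes from the amoeba Dictyostelium expressing GFP-Atg8. There, clearly blocking flux with 1 μM concanamycin B takes roughly two hours, and that treatment also mildly shifts puncta numbers in an atg1 knockout incapable of forming autophagosomes. One hour neither clearly affects the knockout nor clearly blocks flux, so 1.5 hours serves as a compromise. Those times belong to that organism and drug, and a similar response in starved roots given concanamycin A is not established.

You may wonder why a null would respond at all. The drug might disturb other processes, or it might block some turnover of the reporter that does not need Atg1. You need not settle that to choose your timing, because in either case the null's response is not canonical autophagic flux.

For your roots, do the following.

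1. Grow wild type and the reporter-carrying null side by side in both of your nitrogen conditions.
2. Apply your planned inhibitor dose for at least two different durations, each with a matching DMSO control.
3. Count puncta the same way in the same root zone, and repeat with independent batches of seedlings.
4. For every genotype, condition and duration, calculate puncta with inhibitor minus puncta with DMSO. Judge this change, since the null's raw count does not tell you whether it responds.
5. Compare the null's change with the wild-type effect you hope to interpret. It matters if it is appreciable on that scale.

Where the null hardly moves, choosing by wild-type accumulation is fine. If it responds at longer times, take an earlier one at which wild type already accumulates measurably, accept that inhibition may be partial, and compare the nitrogen conditions in relative terms.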